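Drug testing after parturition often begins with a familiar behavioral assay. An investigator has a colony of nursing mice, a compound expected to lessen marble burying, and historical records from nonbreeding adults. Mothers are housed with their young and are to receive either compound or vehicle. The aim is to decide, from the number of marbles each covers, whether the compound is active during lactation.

A quick test of mothers with their young could wrongly declare an active compound ineffective. In the company of pups, C57BL/6J dams bury about one of 20 marbles, which leaves almost no decrease to detect. Even halving the usual adult baseline of about ten overestimates their burying severalfold. Removing the litter raises the count in familiar and unfamiliar cages alike, and is therefore the essential step.

Begin by fixing litter size and postpartum age, such as six pups at day 10. Transfer the dam alone to 5 cm of sawdust, and house the pups warmly in another room so that their ultrasonic calls cannot reach her. After 30 minutes of acclimation, introduce 20 marbles. Twenty minutes later, score those covered by at least two-thirds. The duration of separation must not vary.

Size the experiment from a pilot of untreated dams with and without pups. The difference between their means approximates the room for suppression, and the expected drug effect should fit inside it. About 16 × (SD / expected difference)² dams per group gives 80% power.

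Doses must likewise be established in lactating animals. Five daily intraperitoneal injections of citalopram at 5 mg/kg, the last 30 minutes before testing, can reduce separated dams to roughly pups-present counts without affecting nulliparous females. Demonstrating a difference in responsiveness nevertheless requires both states and a test of the state-by-drug interaction. Females whose litters were removed at birth control for pregnancy, while leaving lactation and pup contact confounded.

Interpret the result only if vehicle dams bury well above the floor. Evaluate sedation through rotarod and activity comparisons within each state, because mothers move less and may lack the nighttime activity peak. The endpoint is burying during pup separation and need not reflect baseline anxiety. Where separation is impossible, another endpoint is needed.

These expectations rest on sparse evidence from healthy dams near peak lactation and should be confirmed locally. They do not establish effects of single doses or responses in postpartum depression.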